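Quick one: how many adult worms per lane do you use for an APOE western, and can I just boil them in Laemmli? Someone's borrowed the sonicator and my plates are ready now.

Yes, boiling in Laemmli works fine without a sonicator. Start with 50 adults per lane, or about 100 if APOE is expressed in only a few neurons.

1. Pick the worms into M9 and wash two or three times to remove bacteria. A little Triton or Tween (0.01%) stops them sticking to the plastic.

2. Spin briefly, leave about 10 µl, and add 10 µl of 2x Laemmli containing fresh 5% beta-mercaptoethanol or 100 mM DTT.

3. Freeze in liquid nitrogen or on dry ice to help crack the cuticle. You can store them at minus 80 °C here.

4. Heat at 95 °C for 10 minutes, vortexing halfway. Check under the dissecting scope, and repeat the freeze and boil if intact worms remain.

5. Spin at top speed for 2 to 5 minutes and load the supernatant on a 10 or 12% gel. If it's stringy, add a little buffer, vortex hard and reheat.

Expect APOE at about 34 kDa, plus any tag. Use age-matched animals, include a non-transgenic lane, and probe for tubulin or actin, bearing in mind that worms retaining eggs carry extra protein. If you have enough, run 25, 50 and 100 worms this first time to find the linear range, and freeze spare tubes while the plates are the right age.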